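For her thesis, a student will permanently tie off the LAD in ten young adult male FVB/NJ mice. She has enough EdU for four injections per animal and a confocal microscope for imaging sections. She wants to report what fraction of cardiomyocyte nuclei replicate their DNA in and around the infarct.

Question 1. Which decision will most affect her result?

Answer. She should place the injections on days 12–15, giving 200 µg intraperitoneally each day and harvesting on day 17. The first week looks attractive because the wound is full of proliferating cells, but cardiomyocytes peak later. Each dose labels only briefly, so early injections would read about tenfold too low, or worse.

Question 2. What should she count, and what should she expect?

Answer. She should identify cardiomyocyte nuclei with a Tnnt2 intronic RNAscope probe and find the percentage carrying EdU in each zone of each mouse. Peak values are only about 0.5% in the border and 2% in the infarct. Around 5,500 and 1,300 nuclei, respectively, supply the 25 positives needed for 20% counting error.

Question 3. What if only interstitial cells are labeled?

Answer. Delivery worked, but she may have missed the peak, whose dates rest on limited evidence. Before reporting no response, she should try staggered four-day windows across three weeks, with the same dose and the same wait before harvest.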